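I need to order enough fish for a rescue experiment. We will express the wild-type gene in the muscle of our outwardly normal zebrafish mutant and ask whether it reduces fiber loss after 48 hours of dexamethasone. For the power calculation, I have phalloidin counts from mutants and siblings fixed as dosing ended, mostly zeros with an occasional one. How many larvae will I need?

Repeat the pilot before calculating, because those zeros may leave you nothing to rescue. Steroid-weakened fibers can stay attached, possibly because larvae seldom swim. This time, end dosing with an hour at 39 °C while the fish are awake, then anesthetize and fix. Keep vehicle and unheated controls, and confirm similar swimming across genotypes. The recipe is lightly tested, so tune it to give mild tearing in treated wild types while sparing vehicle fish. Base your sample size on any gap that emerges, and challenge the rescue groups identically.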